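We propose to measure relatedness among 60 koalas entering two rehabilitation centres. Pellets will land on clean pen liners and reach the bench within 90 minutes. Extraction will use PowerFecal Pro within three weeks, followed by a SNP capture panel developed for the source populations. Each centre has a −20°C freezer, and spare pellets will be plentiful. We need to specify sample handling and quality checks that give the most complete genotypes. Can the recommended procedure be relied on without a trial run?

We will wash each pellet before anything is frozen. This choice needs no trial run, because its advantage is established for these conditions: fresh koala pellets, no soil contact, this kit and a panel designed for the populations. About one locus in six should go uncalled, which approaches tissue quality. Freezing untreated pellets for later shaving looks safe but leaves about four in six uncalled.

The procedure is as follows.

1. Staff will put one intact pellet into 800 µL of CD1 lysis buffer in a 5 mL tube, no more than two hours after defecation.
2. They will turn the tube over ten times and lift the pellet out.
3. They will immediately freeze the remaining liquid at −20°C. The three-week schedule meets the one-month limit for extraction.
4. The laboratory will carry the liquid into the first kit step, heat it for one hour at 65°C and vortex it for seven minutes at top speed.
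5. It will complete the extraction, elute in 100 µL and concentrate to 50 µL.
6. We will report the fraction of loci uncalled per sample. Total DNA cannot serve as the quality measure, as it counts microbial and dietary material too.

Shortened versions cannot be relied on. Shaking and removal count as a single step, because their separate contributions are unknown, and a pellet frozen unshaken in buffer loses about half its loci. If washing is impractical on a particular shift, staff will swab the fresh pellet and freeze the swab. That leaves about a third uncalled and occasionally fails badly.

The accuracy of individual samples also needs checking. Wash calls usually agree almost perfectly with tissue, but there is slight evidence that a well-called sample can disagree substantially, for unknown reasons. We will therefore compare genotypes with a second washed pellet from the same animal.

We will begin washing from the first admission, with no pilot, and estimate relatedness from genotypes that agree.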